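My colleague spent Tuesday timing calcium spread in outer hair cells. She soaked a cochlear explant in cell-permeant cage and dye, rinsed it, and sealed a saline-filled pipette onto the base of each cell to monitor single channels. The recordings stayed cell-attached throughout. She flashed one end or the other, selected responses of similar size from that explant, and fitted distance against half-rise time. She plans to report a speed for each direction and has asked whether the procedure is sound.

The procedure is sound, and she can proceed with her analysis. A pipette at one end of a hair cell deserves attention when it is open to the cytoplasm. In whole-cell mode, native buffers escape and unphotolyzed cage keeps entering. Because the cage binds calcium, this probably creates a sink, and spread can appear both slower and lopsided. Speeds obtained that way need to be measured again in intact cells.

Her recordings remained cell-attached, which means that the membrane under the tip was never broken. The pipette also contained no cage. It could neither replenish chelator nor wash out the cell's own buffers, so repeating the work without it would not remove any such sink.

Her slopes of distance against half-rise time are reasonable speed estimates, and comparing similar responses from one loading is appropriate when internal concentrations are unknown. She should report both speeds with their uncertainty and the number of cells, along with the loading conditions, since the cage and dye themselves add some buffering.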